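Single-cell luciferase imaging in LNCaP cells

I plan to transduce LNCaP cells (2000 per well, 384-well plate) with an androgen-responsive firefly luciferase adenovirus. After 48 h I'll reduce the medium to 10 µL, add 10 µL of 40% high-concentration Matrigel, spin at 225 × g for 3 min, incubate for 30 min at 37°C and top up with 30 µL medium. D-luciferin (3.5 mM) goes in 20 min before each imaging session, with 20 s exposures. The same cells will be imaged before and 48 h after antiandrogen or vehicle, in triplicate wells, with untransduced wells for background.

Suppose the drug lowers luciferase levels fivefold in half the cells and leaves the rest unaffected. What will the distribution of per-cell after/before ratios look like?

From the cell's position, the procedure begins with two days of reporter expression, followed by a brief cooling, a gentle spin and enclosure in soft gel. None of this should abolish androgen signalling, and the gel helps keep the cell identifiable.

Luciferin then arrives from above. It is far smaller than the gel's pores, but 20 µL in this well forms a layer roughly 2 mm deep, so the concentration at the cell may still be rising after 20 minutes. Even a tenth of 3.5 mM is hundreds of micromolar, however, which should give useful light. Neighbouring cells experience much the same delay, and each cell sits at the same depth in both sessions, so matched timing largely cancels it. Any luciferin left from the first session would shift responders and nonresponders together. Obscuring the response would require severalfold changes in delivery that differed from cell to cell, which is unlikely.

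Over the next 48 hours, the cell has ample time to equilibrate with the drug and turn over its luciferase. It may also divide, or change its expression from the adenoviral genomes. Differences in initial viral dose cancel in its own ratio, while general drift appears in the vehicle wells. Division can halve the signal per cell, so daughters should be summed. The remaining fluctuations will broaden the ratios, but would need to approach two- to threefold in either direction to merge groups lying fivefold apart.

The distribution should therefore have two peaks of roughly equal area on a logarithmic axis, separated about fivefold. After division by the median vehicle ratio, unaffected cells should centre near 1 and responders near 0.2, with some overlap in the tails. Raw ratios may shift together, and cells should start well above background so that a fivefold fall remains measurable.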